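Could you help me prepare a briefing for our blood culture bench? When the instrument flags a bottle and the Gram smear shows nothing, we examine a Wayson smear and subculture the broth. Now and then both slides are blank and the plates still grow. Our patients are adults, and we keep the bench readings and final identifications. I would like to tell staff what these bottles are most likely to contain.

Tell them provisionally to expect yeasts, chiefly Candida albicans, in about half of those that grow. Most such bottles grow nothing. Your routine isolate ranking would point to staphylococci, but these are seldom overlooked, whereas yeasts can escape both smears often enough to outweigh their rarity.

The evidence is narrow and may not apply to your bottle system, so check it before the briefing.

1. Link at least a year of original Gram readings, Wayson readings and identifications, leaving out quality controls. Use bench records, because reports may reflect rereading.
2. For each organism group, with C. albicans separate, count isolates seen on Gram (G), only on Wayson (W), and on neither (M).
3. Calculate the double-miss rate, M/(G+W+M), and the Wayson rescue rate, W/(W+M), group by group. This matters most, since overall sensitivity conceals the differences.
4. Divide each M by the sum of all M values to rank what staff should expect, adding years if the confidence intervals leave the order uncertain.

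Whatever the ranking, stress that two blank slides do not exclude candidemia.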